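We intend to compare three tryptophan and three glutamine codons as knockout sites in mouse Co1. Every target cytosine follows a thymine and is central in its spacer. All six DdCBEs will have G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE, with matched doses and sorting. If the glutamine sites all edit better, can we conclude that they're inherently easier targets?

Your two groups differ in strand as well as codon, while the split enzyme's orientation stays fixed. Orientation can favour one strand, probably through how the reunited halves sit against the helix, so its effect can pass for a property of the sites.

In Co1, glutamine targets are on the light strand and tryptophan targets on the heavy strand. Your layout favours the former, so that result wouldn't justify abandoning tryptophan sites.

Give each site G1333-C on the TALE recognizing the strand opposite its cytosine, and G1333-N on the other. That means keeping the glutamine editors and moving G1333-C to the light-strand TALE for the tryptophans. Check each against its reciprocal after a week, and compare sites at their best. If your winner edits widely elsewhere in the mitochondrial genome, reduce expression with a 3′ ribozyme, T2A linkage or both, then remeasure on-target editing.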